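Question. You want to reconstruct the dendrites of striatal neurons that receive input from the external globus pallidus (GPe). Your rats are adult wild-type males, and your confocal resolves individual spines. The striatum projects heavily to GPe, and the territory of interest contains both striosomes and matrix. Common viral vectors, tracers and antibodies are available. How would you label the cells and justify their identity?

Model answer. Resolving fine dendrites is no obstacle, since the microscope shows spines. The difficulty is that the regions are connected in both directions. A label that travels both ways can mark senders along with recipients, and projection size doesn't reliably predict the mixture. Here, AAV1 might be rejected needlessly on the assumption that striatal senders would swamp the sample.

For unknown reasons, AAV1-Flpo in rat GPe can label mainly recipients, though results differ between laboratories and need checking. Inject it at 7 × 10^12 vg/mL, put a Flp-dependent reporter in striatum a week later, and wait over two weeks. In other rats, label GPe axons or inject 5% FluoroGold into GPe. Outline striosomes with mu-opioid receptor staining and count equal, adjacent areas of each compartment. GPe boutons favor matrix about fivefold, whereas GPe-projecting cells are evenly spread. If reporter cells shift strongly toward the bouton pattern, reconstruct them as putative GPe recipients.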